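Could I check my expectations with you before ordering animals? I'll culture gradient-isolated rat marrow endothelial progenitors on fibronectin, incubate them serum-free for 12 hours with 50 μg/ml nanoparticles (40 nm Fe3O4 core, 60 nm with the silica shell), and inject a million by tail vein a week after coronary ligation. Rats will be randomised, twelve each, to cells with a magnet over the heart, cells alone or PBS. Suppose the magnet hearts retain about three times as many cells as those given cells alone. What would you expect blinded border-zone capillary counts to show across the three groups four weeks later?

If I imagine this study failing despite good retention and an unremarkable PBS group, I end up back at the labelling step. Both cell groups receive the same preparation, so if twelve serum-free hours with iron oxide left the cells unable to support vessel growth, the magnet would simply concentrate ineffective cells. That would require losing most of their function, though. Silica limits iron release, 50 μg/ml is a moderate dose, and overnight serum withdrawal is usually tolerated, so I think it unlikely.

I also wonder whether three times a small number is enough, since most cells given by tail vein lodge in the lungs. If they had to build the new capillaries themselves, I would worry. But they act mainly by secreting factors that stimulate host endothelium, and the border zone is still remodelling at one week. A modest, temporary population can therefore leave vessels that outlast it.

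I would go ahead, expecting the highest capillary density with cells plus magnet, intermediate density with cells alone, and the lowest with PBS. The magnet's advantage should be well short of threefold, roughly tens of percent, because existing capillaries contribute much of every count. Cells alone may sit close enough to PBS that this gap is the hardest to resolve.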